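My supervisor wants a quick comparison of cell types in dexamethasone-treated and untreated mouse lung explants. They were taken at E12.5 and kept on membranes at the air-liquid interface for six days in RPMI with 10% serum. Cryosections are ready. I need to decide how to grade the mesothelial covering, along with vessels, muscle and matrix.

Most people would first measure the WT1-positive perimeter, adding ALDH1A2 as backup. But both, like KDR, can lose their embryonic patterns even in untreated cultures, so I can't expect an outline on any face. I'll begin with EMCN, ACTA2, TAGLN and POSTN, which generally hold up. Since the evidence is sparse, I'll check every antibody on several day-six controls, with uncultured E14.5 lung alongside. Without a reproducible control outline, I'll report mesothelium as not assessable, skip the perimeter measurement and attribute no gaps to dexamethasone.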